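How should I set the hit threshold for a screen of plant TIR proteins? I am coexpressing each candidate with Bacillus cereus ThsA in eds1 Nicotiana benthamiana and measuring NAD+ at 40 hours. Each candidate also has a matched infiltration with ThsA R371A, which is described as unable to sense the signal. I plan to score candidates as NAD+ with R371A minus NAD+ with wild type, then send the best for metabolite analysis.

That subtraction could give real producers scores near zero and inactive candidates negative ones. R371A can drain leaf NAD+ unaided, probably because damaging the SLOG pocket also loosens the domain's hold on the enzyme. Fix your reference before choosing a threshold.

Infiltrate R371A and wild type separately with no candidate, adding empty vector, catalytically dead ThsA N112A and a constitutive NADase to mark the assay's range. If the mutant leaves less NAD+ than wild type at similar protein levels, it is autoactive and cannot represent background. Any replacement pocket mutant needs the same test.

Next, rescore each candidate using wild-type ThsA throughout. Take NAD+ with the candidate's catalytic-glutamate mutant and subtract NAD+ with the active candidate. This accounts for the mild depletion that resting ThsA causes anyway.

Also express each candidate alone, and dilute any that deplete NAD+ or kill until they stop, even if that takes an OD600 below 0.01. Keep the total at 0.8 with empty vector. Send on candidates whose new scores clearly exceed the variation among replicate controls.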